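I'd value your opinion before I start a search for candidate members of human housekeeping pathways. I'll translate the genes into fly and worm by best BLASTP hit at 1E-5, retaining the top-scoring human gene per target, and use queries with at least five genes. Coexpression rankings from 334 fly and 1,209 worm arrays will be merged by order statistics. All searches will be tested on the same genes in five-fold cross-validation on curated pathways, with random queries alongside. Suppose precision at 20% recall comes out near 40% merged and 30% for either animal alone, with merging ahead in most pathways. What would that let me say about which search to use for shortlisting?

Transferring coexpression between species works best on ancient, co-regulated machinery such as the ribosome, proteasome and respiratory chain. It relies on genes having recognisable counterparts, on those counterparts keeping their jobs, and on the arrays covering enough conditions for shared regulation to show. Human housekeeping pathways are about as close to that material as you could get. Their expression also varies with growth, development and nutrition, so hundreds of fly and worm arrays should supply useful signal.

The assumption I would examine first is that a best BLASTP hit is the functional counterpart. At 1E-5, some hits will be paralogs or merely share a domain, which could contaminate queries and pair unrelated genes. To reverse your choice, those errors would have to hurt the merged search more than either single search. That is unlikely here: core genes usually have strong matches, keeping one human gene per target limits duplication, and merging tends to demote mistakes made in only one species. More decisively, your cross-validation uses the same imperfect mapping, so the 40% already includes its cost.

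The comparison also relies on the searches facing equally difficult targets. Conserved genes tend to be easier to recover, which could flatter a method tested only on them. You are testing every search on the same genes, so that cannot explain the gap, and a lead in most pathways argues against one large complex carrying the average.

With those results, and random queries well below them, I would use the merged search for shortlisting. You could say that, for conserved members of these pathways at 20% recall, it returns about four known members per ten hits, against three for either animal alone. That supports preferring it among these three searches, although the confirmation rate for new candidates may differ, and genes without a fly or worm match remain outside its reach.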